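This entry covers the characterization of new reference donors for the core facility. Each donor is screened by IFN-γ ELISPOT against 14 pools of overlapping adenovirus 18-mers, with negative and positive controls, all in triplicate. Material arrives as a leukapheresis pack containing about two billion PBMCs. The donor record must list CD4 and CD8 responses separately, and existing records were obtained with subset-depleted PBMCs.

Use conventional paired depletions for these donors. That design becomes a problem when a small blood sample cannot fill the plate, because it discards half of each subset. In that event, one anti-CD8 separation can supply both assays, with the CD8 cells plated on their beads. This screen needs just 48 million cells from a pack of two billion, so there is no shortage to solve.

1. Set aside two aliquots of 30 million PBMCs and bank the remainder. Each aliquot covers its 48 wells with room for pipetting losses.
2. Suspend both at 6 million/ml in PBS with 2% serum. The serum limits nonspecific sticking.
3. Add washed anti-CD4 Dynabeads to one and anti-CD8 Dynabeads to the other, at five to ten per expected target cell. Rock for 20 minutes at 4°C, since cold limits bead uptake by monocytes.
4. Collect the unbound cells on the magnet, clear them a second time, and discard the beads. Both preparations retain their accessory cells.
5. Confirm greater than 95% depletion by flow cytometry, because leftover cells would be credited to the wrong subset.
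6. Pellet each preparation, resuspend in 6 ml of medium, and dispense 100 µl per well. This gives both assays the same starting input.
7. Stimulate the CD4-depleted cells at 3.3 µg/ml per peptide, because CD8 responses to 18-mers fade at low doses. Stimulate the CD8-depleted cells at 0.33 µg/ml, because more may reduce CD4 counts. Support for that reduction is limited, so use spare cells for a titration.
8. Include matched DMSO and mitogen wells to establish background and show that the cells can respond.
9. Develop after 24 hours and record background-subtracted spots per 500,000 starting PBMCs, so that the subsets share a denominator.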